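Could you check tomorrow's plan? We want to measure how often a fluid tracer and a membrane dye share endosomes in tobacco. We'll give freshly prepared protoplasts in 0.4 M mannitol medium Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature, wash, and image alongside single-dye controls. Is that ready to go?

A brief pulse of two labels makes me ask what lies between the bath and their destination, since supplying something doesn't ensure that it arrives. Feeding Vibrio natriegens a wall building block fails to yield mutants unable to make it, possibly because the cells cannot import it.

In intact Chara, the wall probably lets one dye reach the membrane ahead of the other, giving single-coloured endosomes that resemble sorting. That is why those cells are loaded with both for 45 minutes on ice before warming.

Such a delay requires a wall, and fresh protoplasts have none. Both dyes meet your plasma membrane as soon as you mix them in, so run the ten-minute warm pulse as written.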